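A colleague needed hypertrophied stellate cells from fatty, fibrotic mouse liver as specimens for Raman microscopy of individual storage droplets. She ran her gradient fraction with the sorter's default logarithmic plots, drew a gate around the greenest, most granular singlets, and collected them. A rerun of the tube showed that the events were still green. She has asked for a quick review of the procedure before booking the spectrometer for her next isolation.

The most strongly scattering green stellate cells are usually opaque after sorting, with no separate droplets to probe. Her gate favours them, and a rerun cannot reveal it because they still fluoresce. She should replot side scatter linearly, from 561 nm if possible, and collect the medium band. To position its upper limit, she should view 100–200 test-sorted cells per band by phase contrast and fluorescence, cutting where opaque ones take over. This check matters because supporting evidence is slim. Only around half will be intact even then, so she must pick her specimens by eye.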